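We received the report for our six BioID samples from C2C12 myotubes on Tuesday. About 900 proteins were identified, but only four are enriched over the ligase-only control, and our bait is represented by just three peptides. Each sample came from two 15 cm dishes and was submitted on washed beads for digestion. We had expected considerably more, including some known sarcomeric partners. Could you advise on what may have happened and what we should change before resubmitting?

Three bait peptides with so few enriched proteins suggests that little biotinylated material was recovered, since the bait normally ranks near the top. Two dishes should suffice. The likeliest causes, in order, are these:

- Expression or labeling fell after differentiation. Check the fusion in myotubes, give 50 µM biotin for 24 hours, and change promoter if it is silenced.
- The bait pelleted with the myofibrils. Lyse in 1 to 2% SDS, sonicate, and dilute to 0.2% before capture.
- Free biotin blocked the beads. Wash cells thoroughly or desalt the lysate.

Before resubmitting, blot lysate, pellet, unbound fraction and eluate for tag and biotin. Weak signal throughout indicates the first cause, signal in the pellet the second, and unbound signal the third. Judge biotin signal across the whole lane, since an occasional bait labels its neighbors well but itself poorly. If the eluate is strong, review digestion and detergent removal with the facility.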